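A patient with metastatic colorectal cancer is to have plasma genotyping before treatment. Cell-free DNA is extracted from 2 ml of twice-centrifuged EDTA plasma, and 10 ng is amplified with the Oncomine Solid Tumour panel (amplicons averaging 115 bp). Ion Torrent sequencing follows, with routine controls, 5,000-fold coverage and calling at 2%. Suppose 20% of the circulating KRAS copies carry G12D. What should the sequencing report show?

Ten nanograms of DNA contains roughly 3,000 KRAS copies, of which about 600 would carry G12D. The main question is how many are long enough to amplify, since a fragment must span both primer sites.

Cell-free DNA peaks near 166 bp. With roughly random breakpoints, about 30% of such fragments would span a 115 bp amplicon. Tumour fragments are often shorter, around 145 bp, for which the figure is nearer 20%. That still leaves roughly 120 to 180 mutant templates. Wild-type molecules are also lost, so only the difference in recovery shifts the allele fraction, at these sizes from 20% to about 15%. Falling below the 2% threshold would require mutant copies to amplify more than ten times less efficiently than wild-type copies, which is implausible for this size difference.

The report should therefore show a clear KRAS c.35G>A, p.Gly12Asp call at an allele fraction near 20%, possibly a little lower. At 5,000-fold coverage, that means roughly 750 to 1,000 mutant reads, far above both background error and the calling threshold. The finding would predict lack of benefit from cetuximab or panitumumab.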